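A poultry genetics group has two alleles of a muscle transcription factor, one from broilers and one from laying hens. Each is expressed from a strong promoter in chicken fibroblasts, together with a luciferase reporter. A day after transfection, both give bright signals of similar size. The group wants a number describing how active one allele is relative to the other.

Start with a simple illustrative model. Let E be the cumulative exposure to the factor, which grows with plasmid dose and time, and let a be its activity per molecule. A response with limited capacity M gives a fold induction of

F = 1 + M × aE/(K + aE),

where K is the input giving half the maximum increase.

When aE greatly exceeds K, F approaches 1 + M. Activity has dropped out, so alleles differing threefold can look identical after a day. When aE is well below K, F − 1 is roughly proportional to a. With almost no exposure, however, both inductions approach one.

The comparison therefore belongs between baseline and plateau, and we get there by reducing E. Harvest at about 9 hours, or titrate the effector at 24 hours in doublings from about 6 ng per well of a 24-well plate, with reporter and total DNA fixed. Calculate F as signal over the time-matched neutral control, and report F(broiler)/F(layer) for each condition. The argument assumes equal abundance, so immunoblot matching wells.

The model cannot supply the best hour. Confirm in these cells that both responses are still rising.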